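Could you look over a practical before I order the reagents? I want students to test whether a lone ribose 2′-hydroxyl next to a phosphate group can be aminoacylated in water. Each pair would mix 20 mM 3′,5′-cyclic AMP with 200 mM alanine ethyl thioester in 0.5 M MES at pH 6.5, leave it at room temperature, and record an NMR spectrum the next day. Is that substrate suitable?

It is. Phosphate causes trouble in this reaction when it is a 5′-monoester or polyphosphate, which sharply lowers ester yield. That is why RNA's 3′ end is better modelled by a plain nucleoside, checked against 5′-AMP and a duplex because labs' results are mixed.

Your cyclic AMP is a phosphodiester and reacts comparably to nucleosides. It also offers precisely the lone 2′-hydroxyl you want students to examine. Order it, have them verify the pH after mixing, and take the spectra at 18–24 hours.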